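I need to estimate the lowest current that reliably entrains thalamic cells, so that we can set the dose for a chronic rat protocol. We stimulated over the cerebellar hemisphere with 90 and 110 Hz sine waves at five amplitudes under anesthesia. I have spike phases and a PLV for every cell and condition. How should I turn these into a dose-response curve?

Both of your frequencies lie where cerebellar stimulation commonly makes thalamic cells fire on opposite half-cycles. If a second peak emerges as current increases, ordinary PLV can fall while locking strengthens, distorting your dose estimate.

Examine the phase histograms for every amplitude and frequency. Alongside |mean(exp(iθ))|, compute |mean(exp(2iθ))|, since doubling each phase θ stops opposite peaks from canceling. Score a response whenever the greater value tops 4.2/√N, a cautious limit for N spikes. Fit the responding fraction against current, using matched spike counts so that detection is equally sensitive across doses.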